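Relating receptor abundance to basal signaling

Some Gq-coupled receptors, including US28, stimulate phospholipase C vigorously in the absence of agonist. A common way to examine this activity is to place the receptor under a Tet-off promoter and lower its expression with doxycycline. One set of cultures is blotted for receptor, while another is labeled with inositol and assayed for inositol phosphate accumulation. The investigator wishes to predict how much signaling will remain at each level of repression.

Signal often falls far more slowly than protein. For highly expressed US28, expect a tenfold reduction to leave about half the activity, five times what simple proportion predicts. Even receptor that is invisible on a blot may signal strongly. The probable, though unproven, reason is that a small amount nearly saturates G protein, phospholipase C or labeled substrate.

Predictions should therefore come from a calibration curve. Treat cultures with zero and 1–1000 pg/ml doxycycline, adding doses where protein drops steeply. Determine the remaining protein fraction, R, against serially diluted lysate. Normalize inositol phosphate counts to total incorporated label, and compute S = (treated − background)/(untreated − background). Background must come from receptor-negative cells, because fully repressed cells may leak enough receptor to signal.

Plot S against R and interpolate. A useful approximation is S = R(1 + K)/(R + K), in which K is the relative expression giving half the plateau signal. The starting value of 0.1 rests on narrow evidence and should be refitted locally. Weakly active or sparsely expressed receptors may behave more proportionally.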